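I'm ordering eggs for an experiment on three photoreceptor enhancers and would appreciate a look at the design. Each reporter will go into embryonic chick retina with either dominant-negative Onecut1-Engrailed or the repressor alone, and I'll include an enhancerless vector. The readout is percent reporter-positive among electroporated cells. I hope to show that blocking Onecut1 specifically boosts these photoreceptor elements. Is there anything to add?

Yes, add two or three enhancers from different non-photoreceptor cell types, in your backbone, with countable signal at harvest. Expect this fusion to lift several enhancers about 2- to 4-fold, even the bipolar-cell Chx10 enhancer. Your enhancerless vector will stay silent and miss that, so a significant increase could look specific when it is shared.

Run the additions alongside your three under both effectors. Calculate each reporter's mean percentage with fusion over its mean with repressor alone, then compare those fold changes. Wherever the unrelated enhancers rise just as much, report an increase without calling it specific.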